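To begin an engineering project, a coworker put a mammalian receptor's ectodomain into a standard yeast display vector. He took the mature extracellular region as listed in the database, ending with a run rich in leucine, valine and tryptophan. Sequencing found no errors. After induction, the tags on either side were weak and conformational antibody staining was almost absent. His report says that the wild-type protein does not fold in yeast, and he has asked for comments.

The run of hydrophobic residues at the membrane end is what stands out. Database boundaries describe topology, so that run may lie outside the fold. Such a stretch, like a retained signal peptide, can strongly lower both tags and nearly abolish conformational binding, probably through aggregation and retention inside the cell. His conclusion is premature.

He should locate the end of the fold and build a version without the run, trying a nearby exon junction and sparing structural cysteines and needed epitopes. He should compare both versions in three independent inductions, with voltages set on a separate, well-displayed control, measuring both tags and two conformational antibodies. Each geometric mean is then divided by the trimmed value. Low ratios for both tags show poorer display, and still lower antibody ratios suggest poorer folding as well.

This effect is documented for only one protein, so the comparison is needed. If the trimmed version displays well but still binds weakly, he then has grounds to suspect the fold and mutagenize that version.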